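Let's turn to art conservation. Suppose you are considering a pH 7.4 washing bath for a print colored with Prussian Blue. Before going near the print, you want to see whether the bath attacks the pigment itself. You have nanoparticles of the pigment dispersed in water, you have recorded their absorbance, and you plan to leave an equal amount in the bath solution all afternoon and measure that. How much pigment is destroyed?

You can't tell from those two numbers. Even a harmless bath could appear to destroy about a fifth, because at this pH the band shrinks and slides to shorter wavelengths in seconds. Restore the original acidity and it comes back. Actual breakdown needs hours.

So what do we call one hundred percent? The pigment in the bath solution, freshly mixed. Blank on plain bath, stir in the particles, and read inside a minute. Read again later at the same wavelength, pH and temperature. Later divided by first, times one hundred, estimates the percentage surviving.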